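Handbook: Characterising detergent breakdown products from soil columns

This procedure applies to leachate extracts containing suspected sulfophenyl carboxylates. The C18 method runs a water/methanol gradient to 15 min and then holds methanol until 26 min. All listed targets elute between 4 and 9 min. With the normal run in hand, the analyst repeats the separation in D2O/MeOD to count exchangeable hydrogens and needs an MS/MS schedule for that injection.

The usual approach is to reuse the normal retention times, and its flaw is that surfactants with a polar head and long apolar tail can leave the methanol hold up to about 10 min early in deuterated eluents. Those need windows reaching back before the gradient ends. Here, every target elutes at least six minutes before the hold begins, and these products have polar groups at both ends. The usual narrow windows are appropriate.

1. Centre each window on the normal retention time and allow ±0.4 min, because gradient peaks generally shift by only a few tenths of a minute.
2. Calculate a precursor for each plausible number n of hydrogens on O, N or S. Add (n−1) × 1.00628 to the normal negative ion for [M−D]⁻, or (n+1) × 1.00628 to the normal positive ion for [M+D]⁺. The difference reflects the deuteron lost or gained on ionisation.
3. Put these masses on an inclusion list. Signals fall by about half on average, so weak ions may otherwise go unselected, and faint negative ions can disappear.
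4. Isolate about 1 m/z to keep neighbouring deuteration states apart. Check accurate masses, because a carbon-13 peak lies only 0.0029 Da below a single deuterium shift.
5. Run standards in both eluents, plot deuterated against normal retention, and adjust the window width. The small shifts vary with the column and gradient.
6. Acquire the samples and confirm each pair by accurate mass, corresponding fragments and consistent movement of homologues, since timing alone cannot establish identity.
7. Read n from the precursor shift. Fragments can pick up deuterium in the collision cell, which makes them unreliable for the total count.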